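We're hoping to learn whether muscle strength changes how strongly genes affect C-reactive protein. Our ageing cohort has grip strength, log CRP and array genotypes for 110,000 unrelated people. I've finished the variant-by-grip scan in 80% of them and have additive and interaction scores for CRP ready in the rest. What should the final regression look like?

First add an additive discovery scan of grip, and check that its score predicts strength in your holdout. Then fit:

CRP ~ S_add + measured grip + S_int + S_int×S_grip + covariates

Test the product, which deliberately uses the grip score. Strength is heritable, and if inflammation modifies its genetic effects, multiplying by measured grip puts CRP on both sides of the equation. Robust errors won't undo that bias.

Repeat both scans and the regression with grip as the outcome, correcting for two directions. You sacrifice power, so check it before interpreting either null.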